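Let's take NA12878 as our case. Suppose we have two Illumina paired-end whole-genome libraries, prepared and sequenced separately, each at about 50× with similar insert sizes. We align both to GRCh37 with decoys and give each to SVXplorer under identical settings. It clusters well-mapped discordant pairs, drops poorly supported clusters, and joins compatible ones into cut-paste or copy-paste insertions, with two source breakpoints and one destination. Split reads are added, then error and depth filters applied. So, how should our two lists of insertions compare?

Follow one real insertion through your pipeline. Its junctions are present in both DNA samples, and at 50× a heterozygous junction in mappable sequence should be spanned by roughly a few dozen fragments. Similar insert sizes give both libraries much the same view of it, so they should produce equivalent clusters, which the software then joins in the same way.

Could one preparation manufacture its own insertions? Ligation and PCR chimeras do create discordant pairs, but these are mostly scattered and disappear at the support threshold, provided duplicates are marked. A false three-breakpoint call needs at least two supported clusters with compatible positions and orientations, and must then survive the later filters. Random artefacts should very rarely manage that, so I wouldn't expect them to contribute much to either list.

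The likelier source of disagreement is evidence lost along the way. Pairs in repeats fail the mapping filter, and GC bias can thin a junction more in one library. If one cluster falls below threshold, its surviving partner may be reported as a deletion, duplication or unresolved breakend. Borderline depth can also change the classification. This affects marginal events, while those with ample support should pass both times. Errors caused by the reference or by paralogous sequence will mostly recur, since the genome and alignment procedure are shared.

You should therefore expect the lists to agree substantially, with most well-supported insertions showing the same source interval, destination and type, and a minority differing near the thresholds. Match all three breakpoints, allowing roughly an insert length where split reads are absent, and look for partial evidence in the other library before treating a call as unique. That agreement demonstrates reproducibility across preparations. To establish that a shared insertion is real, check it against NA12878 long reads or an assembly.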